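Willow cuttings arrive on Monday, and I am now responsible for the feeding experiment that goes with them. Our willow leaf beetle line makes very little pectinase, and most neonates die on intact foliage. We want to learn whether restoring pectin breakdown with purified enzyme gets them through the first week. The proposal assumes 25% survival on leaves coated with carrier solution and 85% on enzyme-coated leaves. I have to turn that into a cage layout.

First, I must design around an inactive-enzyme group that is partly rescued, and put an equal mass of unrelated protein beside it. Neonates that can hardly reach the protein within a leaf may benefit from any protein on top. Carrier versus enzyme would count that meal as catalysis.

My treatments are therefore carrier, pectinase, boiled pectinase and serum albumin, all spread with the same surfactant. I will check that the boiled stock is inactive and that the untreated stock still works after ingestion.

My starting guess for the middle groups is 55%. With survival proportions a and b, each treatment needs roughly 7.85 × [a(1−a) + b(1−b)]/(a−b)² larvae for 80% power in a two-sided 5% test. About 40 covers both gaps, but a middle value of 70% demands about 120. Support for the midpoint is slim, so the first hatch goes to a pilot.

I will cage larvae singly and fit a Cox model, taking pectinase versus boiled as the catalytic effect and albumin versus carrier as the protein effect.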